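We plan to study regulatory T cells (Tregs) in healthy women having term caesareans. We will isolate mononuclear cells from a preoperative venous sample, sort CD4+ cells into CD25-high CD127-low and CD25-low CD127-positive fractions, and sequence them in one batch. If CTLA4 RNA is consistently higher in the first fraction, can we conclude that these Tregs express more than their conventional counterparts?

Best answer: You are defining groups by a fixed profile, which misleads when a substantial class of true members doesn't fit it. Analysts similarly understate cell diversity when they discard real expression patterns for matching no recognised pathway.

In pregnancy research, that concern arises in decidua, the uterine lining, where some Tregs express CD127. People sorting that tissue should consider CD25-high CD26-low Tregs and broadly gated CD25-low/intermediate conventional cells, checking against FOXP3 and Helios because results vary between labs.

Your cells come from a vein, though. Blood is where the CD25/CD127 scheme was established, and it remains the appropriate choice even alongside decidual samples. Use your planned gates, and if the result comes out that way, report higher CTLA4 expression in circulating Tregs than in circulating conventional cells.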